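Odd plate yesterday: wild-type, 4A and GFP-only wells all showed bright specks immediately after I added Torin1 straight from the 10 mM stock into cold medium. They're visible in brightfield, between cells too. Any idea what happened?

Most likely the Torin1 precipitated. It is poorly soluble in water, and concentrated DMSO stock hitting cold medium crashes out before it can disperse. Specks that appear instantly, lie between cells and turn up in GFP-only wells aren't reporter puncta. I'd repeat the plate, since the dissolved dose is unknown.

Check the stock first, because 10 mM is at or beyond Torin1's usual solubility in DMSO and you may have pipetted crystals. Warm it to 37 °C, vortex or sonicate, then spin briefly and look for a pellet. If solid remains, make a fresh 1 mM stock in dry DMSO and freeze single-use aliquots.

For the repeat, dilute to 250 µM in DMSO, then add that 1:1,000 to medium at 37 °C while mixing. This gives 250 nM, enough to inhibit mTOR fully in most lines. Make it just before use, apply it as a medium exchange, and give controls 0.1% DMSO.

To confirm the cause, try the old and new methods in cell-free wells alongside DMSO alone. Specks with only the old method settle it. If all three have them, inspect the medium and serum for precipitate and try a fresh bottle. With cells, a real response should develop over hours, stay intracellular and be absent from GFP-only wells.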